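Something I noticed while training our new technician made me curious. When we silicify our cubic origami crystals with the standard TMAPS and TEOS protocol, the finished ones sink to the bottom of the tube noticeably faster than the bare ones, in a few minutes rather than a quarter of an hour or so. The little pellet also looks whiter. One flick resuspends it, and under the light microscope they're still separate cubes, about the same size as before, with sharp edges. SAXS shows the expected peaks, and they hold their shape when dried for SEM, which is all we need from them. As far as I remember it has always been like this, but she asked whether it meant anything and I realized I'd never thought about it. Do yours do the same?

I don't have samples of my own, but that is just what well-silicified crystals should do. Silica adds mass without much changing their size, so they sink faster. It also raises their refractive index relative to the buffer, so they scatter more light and look whiter.

Easy resuspension, sharp separate cubes, the expected SAXS peaks and survival on drying all say that the coating has worked, so there is nothing to change.

You can tell your technician she has spotted a handy informal sign of success, worth noting in the protocol. Just have her flick the tube immediately before taking an aliquot, since the faster settling can otherwise make sampling uneven.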